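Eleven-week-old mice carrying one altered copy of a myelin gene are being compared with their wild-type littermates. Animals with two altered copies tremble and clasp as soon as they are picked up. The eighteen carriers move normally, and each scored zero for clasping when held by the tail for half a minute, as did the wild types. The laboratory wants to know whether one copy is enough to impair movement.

A mouse with mild neuropathy can hold its hindlimbs apart for a minute or two and only then slowly close them, while most healthy mice remain spread for six minutes. The method follows from this pattern.

Because the groups start alike, half a minute can give identical scores whether or not carriers are affected. Observation must extend until they diverge, so film six minutes from a fixed support, with ethical approval, stopping for distress. Keep the suspension unbroken, since rests might erase the effect if fatigue, an untested explanation, is responsible.

Because closure is gradual, a category can miss it. Measure the angle between the hindlimbs instead, blind to genotype, using predetermined landmarks and frames. For each mouse, let E be the mean at 1–2 minutes and L the mean at 4–5 minutes. Compare L between genotypes as the primary outcome, and use L − E to describe closure.

The timing rests on one model at one age, so plot each minute in yours. Confirm narrowing with rotarod and nerve conduction. Even normal late angles cannot exclude neuropathy.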